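It is easy to read a silent sensor as proof that its aptamer, a short target-binding DNA strand, does not bind. Yet binding can persist at a temperature where the signal vanishes, probably because the strand's resting shape has changed. Warmer or cooler, the same sensor responds.

It is just as easy to blame fixed nuclei entirely for weak promoter signal when accessible DNA is enzymatically tagged. Some signal returns with a hotter reaction, which harms unfixed nuclei, possibly because they lack protective crosslinks.

In both cases, a score partly measures how well the test suits the material.

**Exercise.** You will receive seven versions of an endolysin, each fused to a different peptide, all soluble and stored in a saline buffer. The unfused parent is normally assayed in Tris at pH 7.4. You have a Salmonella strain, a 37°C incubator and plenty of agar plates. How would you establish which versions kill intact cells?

**Solution.** The temptation is to hand one established setting down to several altered candidates. Alteration can move an optimum, leaving some of them tested far from their best. Here fusion is the alteration, like fixation, and the parent's buffer is the inherited temperature. A capable enzyme could stay as silent as the sensor.

The analogy does not identify what to vary. For these fusions, buffer identity and pH matter, for unknown reasons: one can appear inactive by plating from salt-free Tris at pH 7.4, yet kill in HEPES at 7.4 or Tris at 8.0. Divide washed cells, about a million per mL, among both buffers at 20 mM and both pH values. Minimise salt carryover, give each condition a storage-buffer control, and count at 0, 1, 3, 6 and 12 hours before rejecting anything.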